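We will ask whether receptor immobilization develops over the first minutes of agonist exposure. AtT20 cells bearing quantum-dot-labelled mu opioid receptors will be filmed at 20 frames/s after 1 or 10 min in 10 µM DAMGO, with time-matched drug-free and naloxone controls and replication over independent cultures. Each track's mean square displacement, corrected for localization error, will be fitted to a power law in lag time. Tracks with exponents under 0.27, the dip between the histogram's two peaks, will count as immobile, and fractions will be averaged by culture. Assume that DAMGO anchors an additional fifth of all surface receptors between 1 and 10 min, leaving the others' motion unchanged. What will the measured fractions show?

Anchored receptors have displacement curves that flatten with lag time, placing them in the low-exponent peak. Noisy fits could put some tracks on the wrong side of 0.27, but the cutoff lies in the sparsely populated dip, so such errors should only modestly shrink the change. Correcting for localization error also keeps slowly diffusing receptors from looking anchored. We will apply the same cutoff throughout and compare time points within each culture, using the controls to check for changes unrelated to receptor activation.

The immobile fraction in DAMGO should therefore rise by roughly 20 percentage points between 1 and 10 min, while the drug-free and naloxone fractions stay approximately flat.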